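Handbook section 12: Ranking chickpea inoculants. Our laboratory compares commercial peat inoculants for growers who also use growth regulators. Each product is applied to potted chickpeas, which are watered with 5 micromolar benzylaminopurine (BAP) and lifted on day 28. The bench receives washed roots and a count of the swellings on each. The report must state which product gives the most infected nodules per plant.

1. Include uninoculated BAP pots as negative references, inoculated solvent pots as positive references, and uninoculated solvent pots to reveal contamination.
2. Choose swellings randomly within each plant, keeping pink ones eligible. Mature BAP-induced chickpea pseudonodules can have pink centres and peripheral vascular bundles without rhizobia, so judging cut faces could pass a dead inoculant.
3. Embed in 3% agarose and cut 100 micrometre vibratome sections through the middle, where infected cells lie.
4. Apply 0.05% toluidine blue, pH 4.4, for a time that separates the references.
5. Base every verdict on cell contents, because these distinguish the two structures. Accept infection when large central cells are filled with dark purple. Reject it when several sections contain only smaller, clear cells. Walls stain regardless. Mark decayed material unscorable.
6. Multiply each plant's total by its own infected fraction, since products may give different fractions. Report infection only, as staining does not measure nitrogen fixation.

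Pink pseudonodules are sparsely documented, so record the interior colour of the negative references for each cultivar.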